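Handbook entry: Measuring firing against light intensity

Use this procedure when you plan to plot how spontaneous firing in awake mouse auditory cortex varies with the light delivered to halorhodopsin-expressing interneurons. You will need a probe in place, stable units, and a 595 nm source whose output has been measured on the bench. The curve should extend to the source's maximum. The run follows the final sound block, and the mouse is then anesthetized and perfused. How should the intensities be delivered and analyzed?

The usual approach is to step through every intensity up to full power, and its flaw is that it may spoil whatever is recorded next. In awake mouse auditory cortex, strong halorhodopsin suppression of interneurons can eliminate sound responses and leave enduring bursts, affecting later lit and unlit trials together. That warning comes from one lab and was not quantified, and results differ between labs. When sound trials are still to come, use the dimmest effective light and check unlit activity against a pre-light recording.

Here the sound trials are finished and perfusion follows, so there are no later data to spoil. Run the full series.

1. Save and close the sound files, and note the time. This keeps the series separate from the main experiment.
2. Record a few minutes without light or sound, so that the curve has a starting reference.
3. Choose intensities from dim to maximum. Divide the power reaching the brain by the illuminated area to express each in mW/mm², because dial settings do not transfer between rigs.
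4. Give repeated brief pulses at each intensity in ascending order, so that the brightest cannot influence the dimmest. Keep pulse length and dark intervals constant to make the levels comparable.
5. For each level, calculate 100 × (lit rate − preceding dark rate) / preceding dark rate, using rates averaged across pulses. This shows what the light does to firing, which brightness alone cannot tell you.
6. Inspect the dark intervals and mark any level after which firing or bursting stays changed. This shows how your own preparation behaves and helps readers interpret the top of the curve.
7. Plot the change in firing against intensity, and proceed to perfusion under the approved protocol.

Nothing in this run can alter the sound data already saved, so take the curve all the way to maximum power.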